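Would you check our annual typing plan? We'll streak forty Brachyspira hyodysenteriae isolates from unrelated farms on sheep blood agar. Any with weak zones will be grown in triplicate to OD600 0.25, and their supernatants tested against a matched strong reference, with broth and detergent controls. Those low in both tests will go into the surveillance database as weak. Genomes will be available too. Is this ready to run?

The step I'd question is the single harvest point for strains of such varied backgrounds. Members of a species needn't respond alike to a standard protocol, and those that need something different look deficient. Chemists meet this when releasing lipid A from bacterial surface molecules: an acid treatment sufficient for several strains can leave another's largely intact, possibly because its sugars differ.

Your fixed treatment is the harvest density. A strain that shows its activity later would be filed as weak, inflating your count, and triplicates would simply repeat the error.

This does occur in B. hyodysenteriae, though its cause and frequency are unknown. An isolate can be weak on the plate and at 0.25, yet equal the strong reference at 0.55. Before you start, add a harvest at 0.55, within about 0.05, and include matched strong and known weak controls at each density. Give priority to candidates whose genomes fall outside the main weak lineage. Enter those that catch up as strong and density dependent, leave any tested only at 0.25 unresolved, and reserve "weak" for those clearly below the reference both times.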